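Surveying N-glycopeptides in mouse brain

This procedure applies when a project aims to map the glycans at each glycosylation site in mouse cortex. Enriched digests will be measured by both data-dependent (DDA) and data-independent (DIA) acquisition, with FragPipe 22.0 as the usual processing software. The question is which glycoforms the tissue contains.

1. Audit the library before searching with it. The default glyco-N-DIA build removes almost half of the glycopeptide identifications from enriched pooled plasma on an Orbitrap Astral, and a search cannot recover missing entries. That figure is not established for brain.
2. List unique peptide-glycan pairs in the DDA results and the library at one confidence cutoff, so that duplicates and thresholds do not distort the comparison.
3. Within similar score ranges, divide retained pairs by DDA pairs, separately for glycans with and without UniMod identifiers. A restriction to listed glycans is one suspected cause.
4. If only unlisted glycans are lost, try a larger UniMod table or another builder, and recount. If substantial losses follow another pattern, examine the export filters. If both groups largely remain, keep the library.
5. Look for what DDA missed, since even an intact library lacks it. Direct Byonic searching gives about double the default library's matches in plasma, so trial it here with 3 Th DIA windows, mouse proteins and up to two precursors per scan taken from MS1.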